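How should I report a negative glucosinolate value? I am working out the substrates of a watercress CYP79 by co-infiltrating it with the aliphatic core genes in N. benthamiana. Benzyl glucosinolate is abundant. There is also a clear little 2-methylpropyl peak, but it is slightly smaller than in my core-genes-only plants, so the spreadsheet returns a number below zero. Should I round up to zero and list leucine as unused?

List leucine as unresolved and publish the measured amount. Your spreadsheet treats host production as constant, yet a busy CYP79 can push it below detection. Anything from none to all of that peak could belong to your enzyme. Formally, the bounds are max(0, M − B) and M for candidate mean M and no-CYP79 mean B, before sampling error and provided host production has not risen.

Infiltrate again, adding a treatment with the phenylalanine-using CYP79A2. Hold downstream genes and each strain's dose constant, and show every product uncorrected alongside both controls and detection limits. If CYP79A2 is similarly productive and wipes out 2-methylpropyl while yours retains it, you have a hint of leucine use. Test that by giving microsomes only leucine and looking for the oxime.

Don't subtract the CYP79A2 value either. The effect rests on few observations, and enzymes may differ in how much they suppress.

Also try the aromatic core genes, which can give severalfold more leucine-derived product. Your substrate list holds only for the host and pathway tested.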